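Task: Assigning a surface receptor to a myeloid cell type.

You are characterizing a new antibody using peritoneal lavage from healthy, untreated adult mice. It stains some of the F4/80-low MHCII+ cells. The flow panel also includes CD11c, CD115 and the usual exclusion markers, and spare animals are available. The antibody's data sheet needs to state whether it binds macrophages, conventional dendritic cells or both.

Most people first label all CD115+ events as macrophages, then reach for CD64 or CD206 as confirmation. This can attribute binding to the wrong lineage, because the CD115+ CD11c+ gate holds apparent dendritic cells alongside monocyte-derived macrophages. CD64 fails to divide that gate, and CD206 divides it incompletely.

The remedy is to repeat the stain with intracellular RELMα. Apply surface antibodies in the cold, fix and permeabilize, then add anti-RELMα. Process a fluorescence-minus-one control alongside to position the gate.

Within F4/80-low MHCII+ cells, your macrophages are all CD115+ CD11c− events plus RELMα+ double-positives. Your dendritic cells are CD115− CD11c+ events plus RELMα− double-positives. Read the new antibody's binding in these groups for each mouse.

Verify that CD115+ CD11c− cells stain for RELMα while monocytes do not. Treat Ly6C+ cells in the RELMα− double-positive gate as probably monocyte-derived. Describe the remaining cells as apparent dendritic cells, since the evidence is limited and testing Flt3L dependence would be needed to firm it up. Do not extend the claim to inflamed samples without revalidation.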